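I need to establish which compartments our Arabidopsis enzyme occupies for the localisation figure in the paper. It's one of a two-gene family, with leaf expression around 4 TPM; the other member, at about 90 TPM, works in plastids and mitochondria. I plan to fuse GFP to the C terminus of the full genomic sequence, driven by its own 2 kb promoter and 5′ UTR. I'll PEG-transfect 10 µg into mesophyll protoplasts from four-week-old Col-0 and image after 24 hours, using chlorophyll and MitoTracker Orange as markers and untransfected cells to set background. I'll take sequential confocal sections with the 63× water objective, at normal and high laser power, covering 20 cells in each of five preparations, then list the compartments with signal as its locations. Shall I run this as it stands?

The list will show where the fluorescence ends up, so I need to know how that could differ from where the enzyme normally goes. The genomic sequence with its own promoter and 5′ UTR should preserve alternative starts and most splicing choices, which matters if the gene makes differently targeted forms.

Those forms need not be equally plentiful, though, and at 4 TPM a minor one could be very faint. Suppose I saw bright plastids and empty mitochondria in all hundred cells. I would have shown that transfection worked, but I would have no measure of how much mitochondrial protein I could have missed. Since the other family member uses both organelles, that is an omission I should take seriously. Raising expression would test it, at the price of possible mistargeting.

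Logic gets me that far, but would not lead me to change the host plant. Limited experimental evidence suggests that removing the abundant paralogue can uncover a location that the native-promoter fusion never displays in wild type, even with the laser turned up. Why is not established, and it may not hold for every pair.

So I would not run it as it stands. I would image the same construct in Col-0 and in a verified knockout of the paralogue, using 10 µg, 24 hours and five preparations each, with identical settings and background set for each genotype. Alongside, I would put a UBQ10 version into Col-0. A compartment appearing in both added conditions would go in the figure with those conditions stated, while one seen only on overexpression would remain tentative.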